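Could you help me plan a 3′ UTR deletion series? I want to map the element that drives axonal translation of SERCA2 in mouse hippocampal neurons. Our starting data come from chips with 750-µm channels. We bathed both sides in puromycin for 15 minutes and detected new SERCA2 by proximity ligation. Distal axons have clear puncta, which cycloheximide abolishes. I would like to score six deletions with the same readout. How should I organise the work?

First establish that your readout reports synthesis in axons. Labelling cell bodies alone can give axonal puncta over your distance and time. The trip requires just 0.83 µm/s, which fast transport can manage, and puromycin itself might also spread. Cycloheximide throughout the chip removes every source. You could therefore end up mapping an element that controls somatic production.

Run the following before making any deletions. Use identical pulses, keep the treated side at a lower volume so that flow opposes leakage, and fix straight away.

1. Give puromycin to the axonal side alone. Call the axonal puncta density A.
2. Image the somata in those same chips. Anything beyond a trace of signal means that isolation failed.
3. Give puromycin to the somatic side alone in sister chips. Confirm that the somata are labelled, and call the axonal density S.
4. Pretreat axons with cycloheximide and then label that side. This gives the background, B.
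5. Apply SERCA2 siRNA only to axons for about 24 hours before axonal labelling. A specific signal should fall.

Express counts per tubulin-positive area, at matched distances from the channels, in several independent cultures. Proceed if A exceeds B with unlabelled somata. Your footing is firmer if A also exceeds S.

Use (S − B)/(A − B) as a rough guide to the importance of crossover, and if it is large, shorten the pulse and repeat. Do not subtract S from A, since the somata were never labelled in A. Evidence for crossover is limited to one ER membrane protein and the route is unknown, so you need your own measurement for SERCA2.

Then score the deletions by axon-only labelling, checking the somata in every chip. Describe your present images as newly synthesised SERCA2 detected in axons, with its origin unresolved.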